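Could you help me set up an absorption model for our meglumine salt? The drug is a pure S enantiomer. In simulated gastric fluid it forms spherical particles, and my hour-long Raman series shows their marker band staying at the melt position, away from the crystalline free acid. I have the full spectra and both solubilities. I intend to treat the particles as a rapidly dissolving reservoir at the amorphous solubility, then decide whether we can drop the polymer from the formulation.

Your reservoir assumption needs checking first, because the polymer decision depends on it. A different polymorph could form within those spheres without moving the band. Using amorphous solubility would then overpredict dissolved drug and possibly absorption. Evidence on how commonly this happens is thin, so test your own material.

1. Reopen the spectra and compare them with the melt throughout, especially at 2850–3100 cm⁻¹, looking for shoulders, shifts and narrowing.

2. Whatever they show, run fresh replicates with and without polymer and test for order. Examine wet suspension, sediment and tablet surface promptly, every five to ten minutes, while following pH.

3. Use second harmonic imaging with rotated polarization, verifying a sharp half-wavelength peak and excluding residual salt by Raman overlay. Polarized microscopy or diffraction can substitute.

4. If crystals appear, identify them by powder diffraction, watching for drying changes, and measure their solubility.

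5. Apply amorphous solubility only where and while the full spectrum matches and order is undetected. Otherwise, model conversion to the form you found.

Keep the polymer until you have compared both formulations on that basis.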